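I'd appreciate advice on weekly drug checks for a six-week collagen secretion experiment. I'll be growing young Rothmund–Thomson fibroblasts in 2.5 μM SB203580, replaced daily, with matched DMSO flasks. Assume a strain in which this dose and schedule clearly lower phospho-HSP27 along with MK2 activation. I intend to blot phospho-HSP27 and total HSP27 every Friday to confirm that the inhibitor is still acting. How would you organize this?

Keep the assay you have chosen. The concern with young, cycling Rothmund–Thomson fibroblasts is that 2.5 μM SB203580 can abolish activated MK2 while phospho-HSP27 stays put, making good drug look useless. Such cultures need a total MK2 blot. In your strain the two fall together on the very schedule you will use, so there is no reason to switch.

1. Seed a spare treated dish and a spare DMSO dish each week, and feed them with the experimental flasks.
2. Harvest both while they are dividing, at a consistent interval after feeding, into buffer containing phosphatase inhibitors.
3. Run the pair on one gel and measure phospho-HSP27 (Ser82) and total HSP27 at unsaturated exposures.
4. Divide the first signal by the second, and compare the treated value with that week's control.

Should the usual decrease go missing, look at the drug aliquot and feeding log, leaving the concentration alone. Whenever the treated ratio is clearly lower, record the inhibitor as active and carry on with your collagen measurements.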